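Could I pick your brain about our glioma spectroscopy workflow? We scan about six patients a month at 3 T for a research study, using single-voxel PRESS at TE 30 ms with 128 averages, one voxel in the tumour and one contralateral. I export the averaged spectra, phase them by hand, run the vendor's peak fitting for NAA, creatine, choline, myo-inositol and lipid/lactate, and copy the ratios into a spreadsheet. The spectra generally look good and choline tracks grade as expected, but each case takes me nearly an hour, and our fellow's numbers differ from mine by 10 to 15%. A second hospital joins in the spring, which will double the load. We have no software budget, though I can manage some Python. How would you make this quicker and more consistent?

I'd replace the manual phasing and vendor fitting with one scripted pipeline that processes both hospitals' data. Hand phasing and any interactive baseline adjustments are the likeliest sources of your 10 to 15% disagreement, and a script should cut your hands-on time to five or ten minutes per case.

Since you know some Python, use spec2nii for conversion and FSL-MRS, which is free for noncommercial research. Have the script combine coils, align transients, reject outliers, correct eddy currents, phase, fit, and write a CSV row and quality report. LCModel is also now free and is a good alternative if lipid-rich tumours fit poorly, while Osprey suits you if you'd prefer a graphical interface.

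Use a basis set matched to each scanner's PRESS sequence. Include the standard brain metabolites plus glycine, lactate, lipids and macromolecules. At TE 30 ms, report myo-inositol plus glycine and lipid plus lactate as sums, because they separate poorly. If lactate itself matters, add a TE 144 ms scan, though it loses some signal at 3 T.

From now on, export individual transients and 8 to 16 unsuppressed water averages per voxel, as raw data are often overwritten quickly. Water referencing also helps reveal when falling tumour creatine is inflating your ratios.

Fix quality rules beforehand, such as a metabolite linewidth below 0.1 ppm, and still look at every fit. Don't reject on percentage fitting error alone, since that discards truly low tumour NAA. Check phasing in necrotic tumours particularly, and align on choline when NAA is scarce.

To validate, have you and your fellow independently run ten old cases spanning the grades. Processing results should be identical, so any remaining disagreement points to file selection or settings. Then freeze the software version and reprocess everything, because the new values won't be interchangeable with the vendor's.

Before spring, agree on acquisition settings and voxel placement rules, scan the same phantom and a few volunteers at both hospitals, and include site in your statistical model.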